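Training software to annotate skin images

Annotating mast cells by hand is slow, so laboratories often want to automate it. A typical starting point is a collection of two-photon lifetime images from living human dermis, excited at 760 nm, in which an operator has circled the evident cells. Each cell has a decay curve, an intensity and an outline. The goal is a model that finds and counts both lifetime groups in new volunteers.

A model inherits its annotator's omissions. Evident cells tend to have short lifetimes, because in living skin these are about 2.5 to 2.7 times brighter than long-lifetime cells, the opposite order to unsensitized cultures. Testing against equally incomplete labels hides the loss.

Build the training set around the faint population. At constant, safe power, expose until long-lifetime cells give enough photons to fit, usually almost three times what bright cells require. Lower the candidate threshold and label faint, round, granular cells in collagen gaps. Before training, confirm that still longer scans no longer raise the long-lifetime proportion.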